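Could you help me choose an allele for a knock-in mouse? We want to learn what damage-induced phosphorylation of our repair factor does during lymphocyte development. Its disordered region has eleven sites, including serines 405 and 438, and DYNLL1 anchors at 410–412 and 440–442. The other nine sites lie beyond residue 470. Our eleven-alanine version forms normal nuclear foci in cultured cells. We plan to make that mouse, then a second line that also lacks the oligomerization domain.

I would make a nine-alanine allele your lead candidate, keeping serines 405 and 438. DYNLL1 contacts extend beyond its anchors, so provisionally protect 405–414 and 435–444. Your normal foci offer little reassurance, because oligomerization can conceal even complete anchor loss. In your second line, two modest binding defects could combine into a phenotype that you would wrongly assign to phosphorylation.

Do the following in cells before ordering animals.

1. Build the nine-alanine version and three separate mutants changing 405 alone, 438 alone, and both.
2. Measure DYNLL1 binding and foci for each without the oligomerization domain, alongside the parent and a control with both anchors disabled. Remaining binding does not clear a mutant.
3. Compare binding before and after damage. A deficit that stays constant suggests a damaged binding site.
4. Check this with unphosphorylated wild-type and mutant fragments, since the flanking contacts are only predicted.

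Proceed with the nine-alanine allele if it preserves binding. Your mouse will then test those nine sites, leaving phosphorylation of 405 and 438 an open question.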